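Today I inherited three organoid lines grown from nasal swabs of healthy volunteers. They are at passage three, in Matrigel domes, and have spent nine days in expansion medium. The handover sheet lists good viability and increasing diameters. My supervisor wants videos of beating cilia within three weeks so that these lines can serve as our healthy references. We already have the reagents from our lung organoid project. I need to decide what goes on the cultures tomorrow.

The sheet tells me they are growing, but I need to know whether they are hollow. Lung organoids keep a lumen during expansion, whereas nasal ones mostly stay solid. Since the ciliated surface points inward in Matrigel, a solid ball probably leaves cilia no room. Copying our lung schedule could use up my three weeks and leave hardly anything to film. The priority is four days of lumen opening before differentiation.

1. Tomorrow is day 0. I will photograph each line and record the hollow fraction and lumen sizes. I will also save expanding organoids for RNA.
2. I will replace the expansion medium with Advanced DMEM/F-12 containing just 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks. All growth factors and inhibitors stay out, and so does DAPT. I will renew this on day 2.
3. On day 4, I will repeat the photographs, expecting both measurements to have risen. The cultures then go into complete PneumaCult-ALI, including supplements, heparin and hydrocortisone, with 10 µM DAPT, changed every second day.
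4. Dense beating should appear 6–10 days later, on days 10–14. I will inspect the luminal edges at about 400×. Mature cultures hold for roughly two weeks, so I will fix filming for day 14.
5. I will report the beating fraction among all organoids, because a few handsome videos could conceal a failed culture. I will also check that FOXJ1 and SNTN expression exceeds that in my day 0 samples.

If movement is sparse, I will look for missing lumens before extending DAPT. For a stubbornly solid line I could compare several pretreatment lengths, although those are unvalidated.

The case for this step comes from one laboratory's unquantified observations, and others have had mixed results. I will keep a directly switched dome from each line as my own check.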